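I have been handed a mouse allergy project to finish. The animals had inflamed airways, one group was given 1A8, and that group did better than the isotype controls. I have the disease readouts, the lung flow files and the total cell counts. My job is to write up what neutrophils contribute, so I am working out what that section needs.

I need to know what else went missing. Eosinophils in lungs like these can display Ly6G, so 1A8 may have taken them too. I will regate without Ly6G, find eosinophils by Siglec-F, CD11b, low CD11c and high side scatter, and compare numbers per lung. If they dropped, I will request anti-CCR3 and matched isotype groups, checking that neutrophils survive and eosinophils fall at least as far. No benefit there would favor neutrophils, while a benefit would leave it unsettled. Meanwhile, I can write only that anti-Ly6G treatment improved disease.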